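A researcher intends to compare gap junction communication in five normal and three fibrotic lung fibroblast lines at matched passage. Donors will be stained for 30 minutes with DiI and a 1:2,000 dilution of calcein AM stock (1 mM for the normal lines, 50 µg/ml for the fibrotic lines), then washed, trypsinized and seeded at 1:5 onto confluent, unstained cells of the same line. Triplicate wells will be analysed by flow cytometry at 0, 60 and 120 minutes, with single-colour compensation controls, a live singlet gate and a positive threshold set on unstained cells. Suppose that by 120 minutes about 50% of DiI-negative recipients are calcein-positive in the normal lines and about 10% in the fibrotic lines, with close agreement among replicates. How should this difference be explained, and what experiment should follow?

A recipient scores positive only when it gains enough calcein to cross a fixed threshold, so the result depends on donor brightness as well as coupling. The two stocks therefore need converting to the same units. Calcein AM has a molecular weight of about 1,000, making 50 µg/ml about 50 µM. After 1:2,000 dilution, normal donors receive 500 nM and fibrotic donors about 25 nM, a twentyfold difference.

Loading is roughly proportional to concentration in this range. Fibrotic donors could still look clearly positive, but their recipients, each receiving only a fraction of that dye, would often remain below threshold. A twentyfold dimmer source could easily turn 50% into 10% with identical coupling. Compensation and gating cannot correct this, and close replicates merely reproduce the same bias.

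Fibrotic cells might also differ in connexin 43, esterase activity or dye efflux, but none of these is needed to explain the gap, and disease status is completely confounded with dye dose.

The difference is most plausibly explained by unequal calcein loading and cannot be reported as impaired communication, although a real defect remains possible. The next experiment should repeat the assay with all eight lines loaded from one stock at the same final concentration, such as 500 nM, confirming comparable donor fluorescence at time zero and expressing recipient intensity relative to donor intensity. A normal line loaded at both 25 and 500 nM would show how much of the gap dose alone produces, and carbenoxolone would confirm junctional transfer. Connexin studies should follow only if a deficit survives matched loading.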